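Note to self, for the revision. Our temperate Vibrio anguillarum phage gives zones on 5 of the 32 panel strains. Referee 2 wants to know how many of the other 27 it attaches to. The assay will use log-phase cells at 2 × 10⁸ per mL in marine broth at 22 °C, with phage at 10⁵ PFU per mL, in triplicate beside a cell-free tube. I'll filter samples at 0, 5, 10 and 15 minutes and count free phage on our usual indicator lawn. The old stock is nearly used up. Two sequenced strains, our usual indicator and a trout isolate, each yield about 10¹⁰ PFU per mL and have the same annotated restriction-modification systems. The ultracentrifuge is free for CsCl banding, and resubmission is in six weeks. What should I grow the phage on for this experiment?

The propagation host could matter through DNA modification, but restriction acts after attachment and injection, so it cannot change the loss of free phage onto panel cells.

The counting step does require a full infection, so modification could still affect how well the remaining phage plate on the indicator. Matching annotations cannot exclude that, because a gene list does not show which enzymes are active. However, each count is divided by the count from the cell-free tube, using the same stock and the same lawn, so any constant plating penalty cancels. One stock is therefore enough.

Yield does not separate the hosts, but resident prophages give a slight reason to prefer one. Any released by the trout isolate might plaque on the indicator and be counted as unadsorbed test phage. Any released by the indicator should not, since a lysogen is normally immune to its own phage. This is only a possibility, but avoiding it costs nothing.

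Would debris in a crude lysate compete with the cells for phage? Going from 10¹⁰ to 10⁵ PFU per mL dilutes it 100,000-fold, which should leave very little beside 2 × 10⁸ cells per mL. The cell-free tube will also reveal any continuing inactivation, so banding offers little.

The usual indicator is the right host, with high confidence. Grow one batch on it from the remaining stock, and use the ordinary filtered lysate without CsCl banding.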